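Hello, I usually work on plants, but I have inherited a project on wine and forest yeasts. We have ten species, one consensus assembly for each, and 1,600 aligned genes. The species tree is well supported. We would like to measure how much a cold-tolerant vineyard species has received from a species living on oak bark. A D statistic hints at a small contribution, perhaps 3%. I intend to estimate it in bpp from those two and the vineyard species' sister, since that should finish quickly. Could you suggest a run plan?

Launch runs with all ten species first, and plan to compare them with smaller sets, both with and without other gene flow in the model. With one sequence per species, a decisive result of a few percent can appear or vanish under either change. Agreement among triplets and D statistics does not protect you, and simulating from the triplet model cannot reveal what it omits.

1. Fix the tree and split the genes into two random halves of 800, which cuts the cost and gives replicates. Expect days per full run, and time a pilot.
2. Look for major gene flow elsewhere, including between ancestors and between sisters. Triplet summary tests cannot see exchange between sisters. Fit candidates in both directions with `thetamodel = linked-msci`, which holds population size constant across each event. If an event's time sticks at a divergence time, try the adjoining branch, then both placements together.
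3. While those run, test the oak and vineyard pair in triplets with different third species, and in sets of about five containing lineages involved in the major events.
4. Fit the five-species and ten-species sets with and without those events.
5. Give the introgression probability φ a uniform prior. For each direction, calculate B ≈ Prior(φ<ε)/Posterior(φ<ε) at ε=0.01, then check ε=0.001. B>100 supports the event, and B≤0.01 rejects it.
6. Tabulate φ, its interval and B for every species set, model and half. Claim introgression only if support persists, including with all ten species. Otherwise call it unresolved.

Evidence for this sensitivity is thin, and the full run is not guaranteed to be right, so your table is the check. Chimeric consensus sequences and poorly estimated population sizes are suspected causes, so inspect both yeasts' θ intervals. If verdicts conflict, seek phased sequences and more isolates, especially of the vineyard species, although that remedy is untested.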